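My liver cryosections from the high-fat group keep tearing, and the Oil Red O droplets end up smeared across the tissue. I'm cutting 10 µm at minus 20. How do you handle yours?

I'd cut colder first, since fatty liver can be too soft at minus 20. These are the likely problems, in order:

1. The fat is soft. If sections bunch up or look greasy, try minus 25, then minus 30, allowing the block 20 to 30 minutes to equilibrate. Use a fresh, cold blade and cut at 10 to 12 µm. Chatter parallel to the edge means you've gone too cold.
2. Staining or mounting is moving the lipid. Air-dry sections on charged slides for 30 minutes, fix in 10 percent formalin for 10 minutes, and keep the 60 percent isopropanol rinses brief. Use aqueous mountant and never press the coverslip, which squeezes droplets across the tissue.
3. The tissue has ice damage. Ragged holes at every temperature suggest slow freezing, so freeze future samples in chilled isopentane.

To tell these apart, inspect one section straight off the blade, after staining and after coverslipping, and see where the damage first appears.

If they still tear, fix small pieces in 4 percent paraformaldehyde overnight at 4 °C, sink them in 30 percent sucrose and embed in OCT. That usually cuts much better. Photograph within a day of staining, before droplets merge and the dye crystallizes.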